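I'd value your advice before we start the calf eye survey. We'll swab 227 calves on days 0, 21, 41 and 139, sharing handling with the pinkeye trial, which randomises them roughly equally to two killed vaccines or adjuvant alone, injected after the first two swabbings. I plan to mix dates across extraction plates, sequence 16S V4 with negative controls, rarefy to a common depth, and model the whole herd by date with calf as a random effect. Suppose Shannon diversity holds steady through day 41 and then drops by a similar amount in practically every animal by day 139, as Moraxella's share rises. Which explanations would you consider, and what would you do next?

I'd read that as a real, herd-wide shift towards Moraxella dominance, most likely driven by season or age, and I'd next measure absolute bacterial loads.

Between days 41 and 139, the calves mature, maternal antibody wanes, and exposure to face flies, sunlight, dust and seed heads changes. Any of these could favour Moraxella, as could a strain spreading through the herd. They all move together in one cohort, so this survey won't cleanly separate them.

Could the vaccines be responsible, given that the drop follows injection? Then I'd expect the roughly 75 calves on adjuvant alone to behave differently, yet practically every animal falls by a similar amount. They all get adjuvant, but an injection away from the eye is a poor explanation for a large shift there, particularly with nothing showing at day 41. So I'm comfortable pooling the arms. Mixing dates across plates also makes an extraction batch effect unlikely.

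What I really want to know is whether Moraxella grew or everything else declined, since either would raise its share and lower Shannon diversity. I'd run total 16S and Moraxella qPCR, and look at richness and evenness separately. V4 won't reliably distinguish the Moraxella species, so I'd add specific assays for M. bovis and M. bovoculi. Then I'd compare those loads with pinkeye records. Start logging eye lesions, fly counts, weaning and pasture moves from the first visit.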